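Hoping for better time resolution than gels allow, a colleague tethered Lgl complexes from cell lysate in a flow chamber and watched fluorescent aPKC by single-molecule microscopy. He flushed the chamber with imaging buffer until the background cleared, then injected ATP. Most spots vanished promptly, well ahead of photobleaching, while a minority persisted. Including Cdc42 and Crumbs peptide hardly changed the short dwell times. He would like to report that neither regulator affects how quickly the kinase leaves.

The imaging buffer contained no nucleotide. Flushing carries away any ADP that leaves the stalled kinase, just as washing beads does, so many tethered complexes may have had empty pockets. ATP could enter these directly, bypassing the slow exchange on which the regulators are thought to act. The persistent spots may be those that kept their ADP.

He should incubate a flushed chamber with 10 µM ADP and 10 mM MgCl₂, extending the incubation until ATP-only departures stop decreasing. A second chamber should get magnesium alone. In matched chambers, he should then inject buffer, 100 µM ATP, regulators, or both. Every solution entering a loaded chamber needs the same ADP concentration, which prevents renewed stripping and keeps competition with ATP constant.

After correcting for bleaching, he can fit spot survival to F(t) = P + (1 − P)exp(−kt), with resistant fraction P and release constant k. Loading should raise P, and regulators should restore departures. Spot loss reports only protein release, so claiming faster exchange would require measuring ADP dissociation directly.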